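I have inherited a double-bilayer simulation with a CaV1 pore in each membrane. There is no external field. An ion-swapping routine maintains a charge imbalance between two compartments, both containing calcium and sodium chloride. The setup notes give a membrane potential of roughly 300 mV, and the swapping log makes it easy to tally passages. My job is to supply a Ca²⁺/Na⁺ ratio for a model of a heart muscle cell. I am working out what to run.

The usual move would be to keep the large imbalance and divide the tallies, but that assumes voltage speeds up both ions equally. Sodium is excluded because bound calcium obstructs it, and strong driving can defeat that exclusion. By 200 mV, a simulated preference of several dozen can shrink to about one. My pores feel the voltage however I generate it.

So my priority is to reduce the imbalance until the effective voltage is about 100 mV or less. I will obtain the potential drop from the simulated charge density and multiply by the charge-scaling factor f. That corresponds to V = fELz in an applied-field box, and I can compare ratios between setups only when these values match. The two pores may see opposite polarities, so I will tally them separately.

The parameters need checking before production. Ions and charged side chains must both be scaled, overlapping NBFIX terms removed, and the calcium radius refitted to give 0.242 nm to water oxygen. I will adjust f until conductance near 100 mV agrees with experiment, then test cations or mutants left out of the fit. Conductance is Nq/(tV), for N passages of unscaled charge q in time t.

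Passages will be scarce, so I will request replicates totaling tens of microseconds. The old settings get their own row in the table. For each voltage, a calcium-free control will show how much calcium changes sodium conductance and filter occupancy. Every ratio gets raw counts and a counting interval.

Finally, I will calculate barriers with the third, incoming ion present. Because exp(ΔΔG‡/RT) leaves out the field and other routes, it is only a qualitative check.

I cannot assume a precise threshold from the sparse applied-field evidence, so my controls must establish whether the block holds here. Only the low-voltage ratio goes to the cell modeler.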